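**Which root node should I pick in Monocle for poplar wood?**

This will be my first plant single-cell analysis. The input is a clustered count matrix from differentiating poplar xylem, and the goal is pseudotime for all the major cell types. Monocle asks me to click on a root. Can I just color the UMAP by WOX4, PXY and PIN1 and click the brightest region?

**Best answer**

Hold off on clicking. That bright region may be ray parenchyma, and Monocle will order cells away from it regardless, potentially giving you a backward ray lineage. Reports are sparse and labs don't agree, so see what your own matrix says.

Make one module score for photosynthesis genes and another for meristem-initiation genes. View them by cluster alongside ANT, then read off your bright cluster:

- If it is high for photosynthesis and nothing else, annotate it as putative ray and don't click it.
- If it is high for meristem genes and low for photosynthesis, it's a reasonable candidate. Absent ANT doesn't disqualify it.
- If it shows both or neither, subcluster, and go without a root until you have references that take in cambium.

If you can get whole transcriptomes of microdissected rays, vessels and fibers, try those next. Correlate each cell's UMI counts with their mean TPM, and label clusters where overlapping upregulated genes back up the correlation. Then choose candidate roots separately for ray and axial cells, where the meristem score tops out.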